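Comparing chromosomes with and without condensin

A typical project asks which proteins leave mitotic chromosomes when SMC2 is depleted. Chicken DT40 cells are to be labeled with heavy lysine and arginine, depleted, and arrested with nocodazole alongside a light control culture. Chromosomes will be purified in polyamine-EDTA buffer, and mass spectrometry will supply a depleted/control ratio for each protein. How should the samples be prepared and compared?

Most people would pool equal cell numbers before purification. Here, that creates an apparent loss of almost half the core histones, and H4 normalization alone leaves the ratios uninterpretable. Because the evidence is limited, inspect your own unnormalized histones. If they fall together, isolate each culture's chromosomes separately under the same conditions, quantify DNA with PicoGreen, and mix equal amounts. Confirm that the histones are now comparable, and only then divide each protein's ratio by the H4 ratio. Use these values to identify losses.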